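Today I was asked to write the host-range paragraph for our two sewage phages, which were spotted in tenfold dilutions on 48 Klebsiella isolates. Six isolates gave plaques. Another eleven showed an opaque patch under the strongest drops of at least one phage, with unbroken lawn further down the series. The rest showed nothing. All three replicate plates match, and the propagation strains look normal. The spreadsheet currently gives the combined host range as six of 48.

Those eleven patches never broke up into plaques, so I cannot yet call the isolates non-hosts. A phage can yield progeny without spreading fast enough to make a plaque, and matching plates cannot exclude that. Probably only a minority are hosts, though the evidence on how many is thin. Even two would noticeably change our total.

For each such pair, I will infect exponential-phase broth at about 0.1 phage per cell, sample immediately, and sample again after 24 hours of shaking at 37 °C. I will remove the cells and titrate on the propagation strain. Alongside, I will run phage without cells, phage with its propagation strain, and the isolate alone.

I need log10(final titre / starting titre) from two independent experiments, each in duplicate. A reproducible rise beyond titration error and any cell-free change adds the isolate to the host range, labelled as identified in broth. Otherwise I will report no amplification detected under these conditions.

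Today's draft will say that six isolates supported plaques and eleven remain undetermined.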